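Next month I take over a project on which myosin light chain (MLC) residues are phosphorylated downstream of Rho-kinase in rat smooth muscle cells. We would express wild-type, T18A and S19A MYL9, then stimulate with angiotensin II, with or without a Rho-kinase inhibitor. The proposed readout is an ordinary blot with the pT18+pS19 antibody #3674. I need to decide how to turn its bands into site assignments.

I cannot assume that a band means both sites are occupied. In thrombin-stimulated porcine endothelial cells, #3674 detects blotted human MYL12B S19A with a phosphate on T18 alone. I should be ready for the same in rat cells, and check it with this isoform and stimulus.

Either the antibody leans mainly on pT18, with native mono-phosphorylated MLC escaping detection by mostly carrying pS19, or it could be the engineered alanine that allows binding, and I have no grounds to prefer one idea. A clean result on native lysate would not validate it for my mutants under either account. I need to count phosphates independently.

1. I will add T18A/S19A to test dependence on the two sites, and empty vector to locate endogenous MLC.
2. I will stimulate every group with and without inhibitor and run ordinary gels as proposed.
3. I will also run 3.5 μg per lane on paired 10% gels containing 30 μM Phos-tag and 60 μM MnCl2, as a starting recipe.
4. Those gels will soak for 30 minutes in transfer buffer plus 2 mM EDTA, then for 15 minutes in buffer alone.
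5. After transfer, I will fix the membranes for 45 minutes in 0.5% formaldehyde in PBS, then block them.
6. One gets #3674 and the other total-MLC antibody, each at 1:2,000 in Can-Get-Signal for 60–90 minutes.
7. After detection, I will read zero, one and two phosphates up each lane and see which forms the inhibitor reduces.

An empty S19A lane on the #3674 blot supports specificity only if the total-MLC blot shows that the mutant was phosphorylated. If I instead see a one-phosphate S19A signal that T18A/S19A lacks, I will assign it to T18 alone and use its response to inhibitor to assess that site.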